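Sequence typing is meant to confirm that bacteria recovered from a mouse are the strain it was given. But it reads only seven conserved genes, and Staphylococcus aureus already living in the animal can match at all seven. Failed colonisation then scores as success. Whenever an identifier is shared, a positive result can hide the target's absence.

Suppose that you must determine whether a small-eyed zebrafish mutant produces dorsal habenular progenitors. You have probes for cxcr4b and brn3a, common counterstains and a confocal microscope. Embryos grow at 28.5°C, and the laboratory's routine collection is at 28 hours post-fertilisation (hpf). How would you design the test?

A progenitor probe is another identifier that neighbours may share, giving a positive whether or not the target arrives.

| Role | Mouse | Embryo |
|---|---|---|
| Target | Introduced strain | Habenular progenitors |
| Identifier | Sequence type | cxcr4b |
| Already present | Resident bacteria | Pineal projection neurons |
| False verdict | Colonised | Progenitors formed |

The routine collection would mislead you. At 28 hpf, cxcr4b on both sides of the midline is largely pineal and can persist without any habenular progenitors. True habenular expression is undetectable or just starting on the left.

Bacteria need finer typing, whereas these cells can be separated by time and anatomy. Collect at about 36 hpf, adjusted for any mutant delay. Image cxcr4b with HuC/D and a nuclear stain, trace the pineal, and score each habenula separately against stage-matched siblings. Verify the outcome with habenular brn3a at 48 hpf, leaving out the adjacent tectum.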